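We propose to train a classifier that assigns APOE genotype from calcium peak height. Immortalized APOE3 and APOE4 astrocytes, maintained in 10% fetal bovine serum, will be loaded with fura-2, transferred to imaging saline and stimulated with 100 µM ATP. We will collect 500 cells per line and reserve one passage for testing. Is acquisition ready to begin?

Review. I am concerned that the cells are disturbed immediately before their characteristic behaviour is sampled. Routine preparation can set off a response that overwhelms the property of interest. In chick retina, a corner left by trimming can launch a wave that suppresses light responses, probably from minor injury.

Your disturbance is serum removal. In these lines it brings APOE3 peaks up to APOE4 levels within 2-5 minutes, probably through lipoprotein withdrawal. The classifier would perform near chance, and you would dismiss a useful feature.

Please keep 10% serum in the washes, bath and ATP solution, where APOE4 peaks are about 2.5 times larger. Allow 20-30 minutes after loading, and label any serum-free recordings as a separate condition, outside the training set.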